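Normal blood markers in a sick mouse might be read as proof that its heart was spared. Yet after a single toxic dose, those markers can peak while the animal looks well and settle before it sickens, probably because leakage wanes and the blood clears them.

Similarly, plentiful protein in mouse sperm precursors long after an induced gene deletion suggests that deletion failed. If the gene is essential, however, the cells that lost it may have died, leaving those that escaped.

In each, later events wipe out early evidence.

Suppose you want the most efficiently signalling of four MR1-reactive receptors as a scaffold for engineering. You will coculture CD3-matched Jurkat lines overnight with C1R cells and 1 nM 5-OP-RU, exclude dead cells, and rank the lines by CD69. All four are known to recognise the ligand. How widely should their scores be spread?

Match the parts:

| Case | Early evidence | What erases it |
|---|---|---|
| Heart | Raised markers | Probably clearance as leakage wanes |
| Testis | Deficient cells | Cell death |
| Jurkat | Stronger receptor's lead | Others reaching the CD69 plateau |

Expect the scores to bunch, so that noise could choose your scaffold. Overnight catch-up can conceal about a tenfold difference in early ligand sensitivity.

Rank the receptors at about four hours instead. Use triplicates of 100,000 Jurkat and 50,000 presenting cells, and compare CD69 intensity across 0.0001–1 nM ligand. Check that four-hour anti-CD3 responses match, then choose the receptor that reaches a given response with the least ligand.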